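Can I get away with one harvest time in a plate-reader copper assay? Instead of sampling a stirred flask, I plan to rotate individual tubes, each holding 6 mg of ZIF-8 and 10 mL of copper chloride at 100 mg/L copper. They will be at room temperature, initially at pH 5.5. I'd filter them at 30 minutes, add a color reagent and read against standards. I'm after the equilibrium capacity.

You need several harvest times first. Whatever vessel or detector you use, ZIF-8 can remove copper rapidly and then return part of it to solution. A half-hour harvest can come out around 20–30% too high, with excellent agreement between tubes. Not every lab gets the same result, so test for it and don't subtract a fixed percentage.

Prepare three tubes and a sorbent-free blank for each of six harvests: 10, 20, 30, 75 and 120 minutes, and 24 hours. At each one, measure pH and filter immediately, since a tube waiting in the rack is still reacting.

Graph copper against time. If it turns upward by more than your tube-to-tube variation, put some late filtrate through a finer membrane before adding reagent. That checks for copper carried in particles, and any rise left over indicates release.

Capacity is (starting concentration − plateau concentration) × 0.010 L / 0.006 g. If copper simply falls and stays flat, use the earliest flat time for future runs under these conditions. If it comes back up, wait for the late plateau and use that.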